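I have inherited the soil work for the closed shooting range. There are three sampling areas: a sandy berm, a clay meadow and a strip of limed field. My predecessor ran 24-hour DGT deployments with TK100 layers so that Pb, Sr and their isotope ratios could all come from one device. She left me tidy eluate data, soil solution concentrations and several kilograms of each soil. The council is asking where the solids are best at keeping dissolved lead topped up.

What does that question require? I need a sampler that drains Pb without otherwise changing the soil. TK100 is doubtful on that count, because it pays out protons for the cations it captures, and acid can strip Pb from particles. Her numbers could be perfectly repeatable and still be about three to ten times what Chelex would give. The berm probably has the least buffering, so it could come out on top for the wrong reason. I can't assume that lime protects the field, either.

So the main job is a new deployment with Chelex. I'll run fresh TK100 devices in parallel, keeping moisture, temperature and duration identical, and sample the soil solution again.

For each device I'll work out M = ce(Vlayer + Veluate)/fe, which is eluate concentration times the combined layer and eluate volume, divided by recovery. I must use the recovery belonging to that resin and the fraction I actually analyse. Next comes cDGT = MΔg/(DAt), with diffusion layer thickness Δg, diffusion coefficient D, window area A and time t. Dividing cDGT by the soil solution concentration gives me R.

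If TK100 comes out clearly higher, the council gets the Chelex interpretation, with values around 0.2 described as limited resupply. An R over 1 that survives checks for measurement error points to mobilization. An R under 1 doesn't clear the resin.

Could I save time by dividing her values by three? No, because the excess depends on the soil. Until I have pairs, I can only call them upper bounds.

The acid explanation is likely but unproven at the soil contact, so I'll compare pH there with bulk pH and titrate each soil for buffering.

Her Sr and isotope work should still be useful. Since bullets and old traffic emissions may both contribute Pb here, I'll confirm that the resins agree on Pb isotope ratios.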